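Dear colleague,

When does an experiment really begin? Mice that watch others learn to fear a tone acquire that fear more readily themselves. Yet in one common strain, housing the watchers alone from the previous day weakens their learning, for unknown reasons.

Cereal breeders estimate hardiness from the fluorescence of frozen and thawed leaves. Newly hardened leaves predict survival poorly, while late-winter leaves do better in the same test, possibly because frosts have conditioned their membranes. Both assays inherit their subjects' past.

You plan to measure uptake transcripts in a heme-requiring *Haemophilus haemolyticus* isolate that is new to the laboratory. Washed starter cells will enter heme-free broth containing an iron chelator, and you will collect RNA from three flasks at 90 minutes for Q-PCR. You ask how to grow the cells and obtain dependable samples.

Your test is fixed but its prelude is open, and organisms bring their earlier condition along. The starter is your cage or winter field. A lean one could leave noise that you mistake for weak regulation.

In sensitive *H. influenzae*, RNA can be too erratic for Q-PCR even at peak viable counts, probably because heme reserves fail first. For your species this is only a suspicion, so compare starters containing 0.1 and 2 µg/ml heme, the latter borrowed from that relative. Count half-hourly to 150 minutes and compare transcript yields between flasks. If counts reproducibly dip, however slightly, distrust the earlier RNA too. Adopt the leanest starter giving sustained viability, repeatable RNA and clear induction.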